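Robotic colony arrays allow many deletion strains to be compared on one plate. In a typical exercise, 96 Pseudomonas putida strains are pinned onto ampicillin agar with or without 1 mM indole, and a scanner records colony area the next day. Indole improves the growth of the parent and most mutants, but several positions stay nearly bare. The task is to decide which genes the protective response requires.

A deletion can move the protective indole concentration up or down, so a bare position may reflect an unsuitable dose. Find ampicillin levels that inhibit each candidate similarly, then re-pin at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without antibiotic. Enclose concentrations separately, since the vapour protects. For strains still unprotected, add 0.05 and, if tolerated, 2 mM. Confirm by dilution spotting. Reproducible rescue anywhere excludes strict requirement, whereas a flat response restored by complementation supports it within that range. Evidence for shifts comes mainly from P. aeruginosa, so measure each strain.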